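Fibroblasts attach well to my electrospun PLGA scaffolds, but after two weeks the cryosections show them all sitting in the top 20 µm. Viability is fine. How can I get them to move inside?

Your pores are most likely too small. Mats of submicron fibers have gaps of only a few microns, so fibroblasts treat them as a flat surface. They need openings of roughly 10 to 20 µm or more to migrate readily.

I'd first make thicker fibers, around 3 to 5 µm, since pore size grows with diameter. Raise the PLGA concentration by about half and increase the flow, checking that the fibers still land dry. If you need nanofibers, co-spin PEO from a second syringe onto a rotating mandrel, aiming for 40 to 60% of the mat by mass, then wash it out with water. Much more than that risks collapse.

The pores may also be closing in culture, because PLGA often shrinks in ethanol or at 37 °C. Measure a cell-free piece before sterilization and after two days in medium. If it contracts, clamp your scaffolds in rings before wetting them.

Incomplete wetting is the other possibility, particularly if the mats float or keep bright white patches. Prewet briefly in 70% ethanol, rinse well in PBS and soak overnight in serum-containing medium without letting them dry.

Compare old and new scaffolds on days 1, 7 and 14 using DAPI-stained sections. If infiltration remains poor, seed thin mats separately and stack them, which puts cells inside from the start.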